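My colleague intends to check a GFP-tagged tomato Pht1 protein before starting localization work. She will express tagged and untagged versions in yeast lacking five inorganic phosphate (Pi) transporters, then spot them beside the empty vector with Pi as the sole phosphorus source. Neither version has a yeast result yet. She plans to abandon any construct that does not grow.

The untagged protein is not known to rescue, so blank spots might say nothing about the tag. A protein can fail on Pi alone yet beat the vector with 1 mM glycerol-3-phosphate (G3P) added, though the plate evidence amounts to EgPT8 alone, assessed visually. She should compare both versions on Pi, Pi plus G3P, and G3P alone, always alongside the vector and a known transporter. She should judge the tag only where the untagged protein shows an advantage. If that takes G3P, she should confirm Pi transport by tracer uptake before approving the fusion.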